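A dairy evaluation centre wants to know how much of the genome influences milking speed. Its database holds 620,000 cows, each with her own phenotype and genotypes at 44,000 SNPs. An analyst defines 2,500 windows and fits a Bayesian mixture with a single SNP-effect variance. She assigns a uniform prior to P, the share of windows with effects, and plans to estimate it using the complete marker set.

Question 1. Under what conditions would a plan like hers exaggerate P?

The danger arises when there are far more markers than phenotypes. Almost all windows may then enter the model, probably because each has enough SNPs to absorb residual variation. In that setting, one learns P from an evenly spaced subset and holds it constant for the dense analysis.

Question 2. Does the centre need that remedy?

No, it does not. Its cows outnumber its SNPs about fourteen to one, and an average window contains only about eighteen markers. The imbalance behind the inflation is missing, and removing SNPs would only lose information.

Question 3. How should she obtain her estimate?

She should carry on as planned. With w windows currently in the model, she updates P from Beta(1 + w, 2,501 − w). She keeps the single variance, because a variance for each window makes exclusion hard to distinguish from negligible effects. After routine convergence checks from well-separated starts, she presents the posterior mean and credible limits.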